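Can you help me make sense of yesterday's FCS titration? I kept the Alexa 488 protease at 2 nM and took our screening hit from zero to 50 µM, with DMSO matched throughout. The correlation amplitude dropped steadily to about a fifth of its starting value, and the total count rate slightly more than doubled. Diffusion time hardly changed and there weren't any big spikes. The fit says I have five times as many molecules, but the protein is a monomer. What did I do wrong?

Your titration was probably fine, but the hit appears to be fluorescent and the fit hasn't allowed for it. Micromolar amounts of a very dim compound add counts while contributing almost no correlation. The amplitude falls with the square of the fraction of light coming from your protein, so 2.2 times the counts gives about one fifth of the amplitude, with the same diffusion time. That matches your result with no change in protease concentration.

Here is what I'd do next.

1. Measure the same compound series without protein, keeping DMSO and laser power the same. At 50 µM, expect slightly more counts than the protease alone gave, with essentially no correlation.

2. Correct yesterday's data at each concentration. The true molecule number is the fitted number multiplied by (1 − B/F)², where B is the blank count rate and F is the total. It should come out roughly constant. If your software has a background setting, entering B does the same job.

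3. For the repeat, raise the labelled protease to about 20 nM, provided that stays well below the Kd and within the detector's linear range. The compound will then supply only about a tenth of the light, though you should still correct for it.

4. If the background remains troublesome, relabel with Alexa 647, since far fewer compounds fluoresce under red excitation. Repurified compound is also worth trying, as the emitter may be an impurity.

If the blank is dark, check whether the hit releases protease from the chamber walls by repeating in a passivated chamber with 0.01% Tween 20. That is much less likely, because five times as many molecules should give five times the counts.

The unchanged diffusion time doesn't rule out binding, since a small ligand barely changes a protein's size. However, if the original screen used fluorescence, the hit may have interfered there too, so confirm it by SPR or an HPLC cleavage assay.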